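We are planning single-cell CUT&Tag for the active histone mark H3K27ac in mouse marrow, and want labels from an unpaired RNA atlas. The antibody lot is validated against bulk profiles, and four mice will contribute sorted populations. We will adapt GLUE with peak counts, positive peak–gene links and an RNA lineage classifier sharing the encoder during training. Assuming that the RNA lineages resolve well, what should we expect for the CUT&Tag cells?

Best answer. Antibody specificity is normally the first concern with this assay, but your lot has already been validated.

Less conspicuous is that you will coach the model on one kind of measurement and examine it on a second. Whatever distinguishes classes in the first gets extra influence over the representation, whether or not it exists in the second. This probably loosens the match between them, so good resolution in the coached data is no forecast of good transfer.

For you, transcript differences between neighbouring progenitors could shape the space even where acetylation hardly separates them. When the receiving assay is ATAC, an added RNA classifier usually gives no improvement, and GLUE in particular tends to lose accuracy on shared types. CUT&Tag also yields sparse peak counts linked indirectly to expression, so I suspect that you would get crisp RNA lineages and more mislabelled chromatin profiles than without the classifier. You might then read a mixture of cells as a progenitor carrying marks of two lineages. This is an extrapolation, which your sorted cells can test.

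Start with integration that sees no labels, then assign each CUT&Tag cell from its 30 closest RNA cells. Treat supervision as a trial modification, adding λ times the RNA cross-entropy and keeping λ = 0 as the control. Hold seeds and readout constant, and score balanced accuracy against the sorted identities. Pick λ with two mice, assess it with the other two, and keep the classifier only if its advantage exceeds the scatter between runs.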